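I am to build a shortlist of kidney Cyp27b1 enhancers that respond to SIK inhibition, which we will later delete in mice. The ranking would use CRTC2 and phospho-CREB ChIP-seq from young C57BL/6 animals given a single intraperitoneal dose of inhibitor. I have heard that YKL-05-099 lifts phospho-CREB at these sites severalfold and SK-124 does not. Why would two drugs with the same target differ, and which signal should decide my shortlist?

The likely answer is parathyroid hormone (PTH). YKL-05-099 raises it in serum within about an hour, whereas SK-124 doesn't. PTH activates protein kinase A, which phosphorylates CREB. I can't call that explanation settled, since the drugs also differ in dose, selectivity and vehicle, and broader kinase inhibition or the acidic YKL-05-099 formulation could play a part. Proof would take blocking PTH or its receptor.

For my shortlist, this means that ranking on YKL-05-099's phospho-CREB could send us into months of breeding on the strength of a hormone response. CRTC2 is the better guide, because inhibiting SIKs frees it and both drugs bring it to the enhancers.

PTH frees CRTC2 too, though, and labs' results vary, so I need our own serum values. I'll sample at 0.5, 1 and 3 hours, including the one-hour chromatin harvest, with each drug's vehicle in parallel.

I'll rank enhancers by SK-124's CRTC2 gain over vehicle, look at raw counts for ratios inflated by low baselines, and nominate only sites that respond while PTH stays flat.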